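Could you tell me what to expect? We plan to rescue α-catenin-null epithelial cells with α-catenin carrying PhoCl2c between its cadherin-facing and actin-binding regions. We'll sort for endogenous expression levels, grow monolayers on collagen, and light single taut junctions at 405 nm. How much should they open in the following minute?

Overexpression is the usual objection, but your sorting covers that. I'm less sure of the minute, which assumes that an engineered weak point gives way promptly when pulled. Wherever that is untested, a connection that never opened can pass for one that never mattered.

Your junctions may not open at all, making α-catenin's linkage look dispensable. In talin, neither PhoCl nor PhoCl2c collapses cells even at about 1,000 mW/cm², for unknown reasons. For α-catenin this is only a suspicion, which you can check by labelling both ends and watching whether they part.

I would build two chains joined by the noncovalent AsLOV2-Zdk2 pair, using the slow-rebinding V416L variant. The pair holds talin-scale loads for minutes in darkness, yet releases with about 300 times less intense light. Confirm that your chains restore junctions together but not singly. Image at 514 and 561 nm, and pulse at 458 nm from about 3 mW/cm², alongside a light-insensitive control. If junctions stay closed, repeat while stretching the monolayer.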